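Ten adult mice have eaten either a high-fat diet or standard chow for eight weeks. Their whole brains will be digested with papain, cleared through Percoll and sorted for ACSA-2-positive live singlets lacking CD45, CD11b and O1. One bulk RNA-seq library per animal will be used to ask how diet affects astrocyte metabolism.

The usual gate accepts everything above background, which admits neuronal and endothelial RNA. A library sums all collected events, so total RNA equals ACSA-2-high RNA plus ACSA-2-intermediate RNA. The second term carries most of both contaminants. Neuronal death does not erase it, because fragments without nuclei can pass viability gating, and the exclusion antibodies target other lineages. To remove that term, gate the two populations separately, refine the boundary using their distinct scatter profiles, and collect only high events. Evidence is limited, so confirm by pilot qPCR that Syt1 and Tie1 become very low.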